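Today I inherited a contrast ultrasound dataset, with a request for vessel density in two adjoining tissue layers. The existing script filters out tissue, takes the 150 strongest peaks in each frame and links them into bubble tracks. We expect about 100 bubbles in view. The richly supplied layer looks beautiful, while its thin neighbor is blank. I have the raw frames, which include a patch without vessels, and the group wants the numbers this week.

I cannot report zero yet. Although 150 exceeds the expected count, clutter and noise also compete for those places, probably displacing dim bubbles. I will rerun with the cap removed and everything else fixed. If the thin layer shows coherent vessels above the background in the avascular patch, processing erased them. That map will also contain false localizations, so it is only a diagnostic. For density, I will register frames, filter clutter, subtract the patch's intensity standard deviation and separate flow directions, then localize and track without a cap that frames routinely reach.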